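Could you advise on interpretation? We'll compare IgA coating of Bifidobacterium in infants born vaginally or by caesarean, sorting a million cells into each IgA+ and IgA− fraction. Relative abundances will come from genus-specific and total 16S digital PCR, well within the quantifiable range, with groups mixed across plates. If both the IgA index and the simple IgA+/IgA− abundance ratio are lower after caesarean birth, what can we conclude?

A score assembled from two separately measured fractions can pick up differences in how thoroughly each was measured, and so falsely distinguish groups. With sequenced fractions, unequal raw read totals can sway the IgA index even after rarefying, perhaps through the loss of rare variants. There you would record the imbalance, test it and adjust for it.

That problem needs sequencing libraries, and you have none. Digital PCR counts your targets directly, with no read depth, denoising or subsampling, so there is no such covariate to add. Run your ordinary group comparison. The result you describe would support an association between caesarean birth and weaker enrichment of Bifidobacterium among coated bacteria.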